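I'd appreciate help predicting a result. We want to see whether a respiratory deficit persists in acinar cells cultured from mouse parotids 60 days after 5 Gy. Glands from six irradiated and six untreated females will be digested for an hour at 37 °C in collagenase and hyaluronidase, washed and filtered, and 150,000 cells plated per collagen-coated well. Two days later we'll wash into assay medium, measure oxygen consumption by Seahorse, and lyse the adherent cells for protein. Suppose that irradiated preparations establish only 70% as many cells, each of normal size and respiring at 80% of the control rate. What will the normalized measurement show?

Oxygen consumption per irradiated well should be 0.70 × 0.80, or 56% of control. Because the cells are of normal size, their protein should be 70% of control. For the quotient to mislead despite normal-looking traces and controls, the lysate would have to contain substantial protein that did not belong to respiring cells.

One source could be cells that died during digestion or culture, since these would add protein without consuming oxygen and exaggerate the deficit. To produce an apparent 20% deficit in otherwise normal cells, dead material would have to make up about a fifth of the protein in irradiated wells, with almost none in controls. Here, cells that fail to establish have two days to detach, and the wash into assay medium removes them before either measurement. Dead cells also leak much of their soluble protein. A few may remain trapped in acinar clusters, but if they supplied even 5% of the irradiated protein, the result would only move from 80% to 76%. Poor establishment should therefore mainly reduce cell number, which normalization handles.

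A second source is the collagen coating, together with any residual medium protein. A fixed background weighs more heavily in the sparser irradiated wells and would also lower the ratio. However, a conventional thin coat contributes roughly a microgram or a few, only part of which is extracted, against a rough estimate of tens of micrograms of cell protein. A background equal to 5% of control cell protein gives 0.56 × 1.05/0.75, or 78%. A thick collagen gel would be different, but nothing described suggests one.

The protein-normalized oxygen consumption of irradiated preparations should therefore be about 80% of control, possibly a point or two lower. The raw 44% reduction per well will become a deficit of about 20%, correctly reflecting the lower respiration of the cells that established in culture.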